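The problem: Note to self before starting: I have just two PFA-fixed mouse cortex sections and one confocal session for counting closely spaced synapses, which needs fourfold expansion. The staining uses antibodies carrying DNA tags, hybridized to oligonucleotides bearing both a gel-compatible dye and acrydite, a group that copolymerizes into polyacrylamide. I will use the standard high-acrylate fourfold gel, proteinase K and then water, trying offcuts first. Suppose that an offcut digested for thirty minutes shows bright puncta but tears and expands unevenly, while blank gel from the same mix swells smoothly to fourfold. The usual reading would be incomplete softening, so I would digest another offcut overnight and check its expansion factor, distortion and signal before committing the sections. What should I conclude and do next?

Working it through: The blank gel reaches fourfold smoothly, so bad monomer or salty water is unlikely to explain the tearing. Something about the tissue is resisting, and thirty minutes is a short digestion for fixed cortex. What else would look like this?

Poor monomer penetration or weak polymerization inside the tissue could, and the blank would miss both. So could rough handling, although that explains tears better than uneven swelling. But longer digestion would not repair a defective gel, whereas it should relieve resistance from protein. The overnight offcut already separates those explanations.

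Could the label itself be tying the network together? An antibody with several DNA tags, each paired with an anchored strand, might act as a crosslink. That bridge runs through protein, though, so proteinase K should cut it. It gives me no reason to change course.

My larger worry is that the puncta are bright only because digestion is incomplete, and that I will lose them once the antibodies are destroyed. I need to follow what holds the dye. It sits on the same oligonucleotide as the acrydite, so after polymerization it is covalently attached to the gel through DNA, which proteinase K does not cleave. Water may melt the short duplex, but that releases the antibody's tag and leaves the dye-bearing strand anchored. The dye is gel-compatible and has already survived polymerization. I should expect some dimming, since fourfold expansion spreads the label through sixty-four times the volume, and my planned signal check will show whether enough remains.

None of these alternatives calls for an extra step. I am fairly confident that the problem is incomplete softening, and being wrong costs me only an offcut and a night. I will digest the next offcut overnight and assess expansion, distortion and signal as planned. If it expands evenly to about fourfold with countable puncta, I will process both sections the same way and use the confocal session.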